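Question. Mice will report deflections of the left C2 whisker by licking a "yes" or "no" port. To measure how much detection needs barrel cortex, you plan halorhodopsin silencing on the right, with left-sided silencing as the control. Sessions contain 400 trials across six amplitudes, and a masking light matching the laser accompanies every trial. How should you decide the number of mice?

Model answer. Mice might see the laser, but the masking light addresses that.

Sample size depends on effect size, and this design credits an intervention's whole effect to one function. Where functions share machinery, that inflates the estimate. A yeast replication protein mutated to stop it consuming ATP, for instance, also binds DNA poorly.

Here, silencing one hemisphere probably unbalances competing decision circuits as well as removing evidence. Contralateral silencing can favour "no" and ipsilateral silencing "yes", so the control is not neutral. A study sized for that gap could miss a much smaller sensory effect.

Laboratories' findings differ, so pilot contralateral, ipsilateral and bilateral silencing, perhaps on 48 trials each per session, including zero amplitude. Compare each with laser-off trials, and check that opposite false-alarm shifts cancel bilaterally. Then use the variability between pilot animals to choose enough mice to detect a small bilateral loss of psychometric slope.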